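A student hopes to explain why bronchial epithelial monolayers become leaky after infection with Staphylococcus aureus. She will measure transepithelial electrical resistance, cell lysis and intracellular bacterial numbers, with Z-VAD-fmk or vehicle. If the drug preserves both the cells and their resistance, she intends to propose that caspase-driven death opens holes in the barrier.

**1. Most people would begin by crediting any rescue to caspase inhibition. Why does that fall short?**

Z-VAD-fmk also inhibits purified staphopain A, an S. aureus protease that makes infected airway epithelial cells die sooner. Rescue might therefore reflect a bacterial target, caspases or other host proteases. It shows only that death and leakage are "Z-VAD-fmk-sensitive".

**2. Would equal bacterial numbers point to a host target?**

No. Bacteria can be equally numerous yet less destructive. For one strain, and possibly others, the absence of staphopain A prevents most early HeLa cell lysis without measurably altering invasion or intracellular numbers.

**3. What does her explanation of barrier loss need?**

It needs evidence, obtained without this drug, that caspases are required. Detecting active caspases is insufficient. She should try infecting normal and caspase-deficient monolayers of similar starting resistance, following lysis and resistance over time against uninfected controls for each line. She should put caspase-driven death in her model only if the deficient monolayers lose fewer cells and retain more resistance.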